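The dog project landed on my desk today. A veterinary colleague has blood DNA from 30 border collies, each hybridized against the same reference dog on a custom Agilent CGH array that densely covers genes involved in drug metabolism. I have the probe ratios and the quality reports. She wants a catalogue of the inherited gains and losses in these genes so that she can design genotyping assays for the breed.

Dogs are diploid, so an autosomal single-copy change should sit near +0.58 or −1, provided it isn't mosaic. That height is my best evidence. The ADM-2 score mixes height with the square root of probe count, which means a cautious-looking threshold of 8 would discard short, real variants and still admit long baseline waves.

My first pass will therefore be generous, at threshold 6 with no Fuzzy Zero, with GC correction and centralization applied. Two probes and an absolute mean log2 ratio beyond 0.3 will be enough. Next I'll count the probes reaching +0.5 in each gain or −0.8 in each loss. A call stays if they make up at least a third, or two out of a three-probe call.

We should both look through every dog's plots, including stretches without calls, and get qPCR confirmation before she designs anything.

I'm borrowing cutoffs from limited human work. I'll tally which confirmed and refuted canine calls they keep, especially tiny ones, and loosen them if real variants fall short of the theoretical ratios.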